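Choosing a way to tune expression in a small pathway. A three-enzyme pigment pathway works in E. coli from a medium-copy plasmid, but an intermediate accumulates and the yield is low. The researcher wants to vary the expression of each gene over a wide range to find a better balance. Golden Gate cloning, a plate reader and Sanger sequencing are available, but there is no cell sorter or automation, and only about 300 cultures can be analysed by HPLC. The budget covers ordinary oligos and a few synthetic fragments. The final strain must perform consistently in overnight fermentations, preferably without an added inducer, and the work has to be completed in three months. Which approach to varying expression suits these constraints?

I would build a small combinatorial ribosome binding site (RBS) library under a constitutive promoter. This tunes each enzyme separately, needs no inducer and uses ordinary oligos.

Design four RBSs per gene with the RBS Calculator, spanning roughly 100-fold, and assemble the 64 combinations in one Golden Gate reaction. Use a moderate promoter, and bias the enzyme that consumes the intermediate towards stronger sites. Sequence ten random clones to check diversity.

Screen about 190 colonies in deep-well plates for roughly 95% coverage. If absorbance distinguishes pigment from intermediate, send only the best 40 and 20 varied others for HPLC and sequencing. Otherwise, run 150 directly by HPLC. Include small colonies, since good producers may grow slowly.

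Allow a month for building, a month for screening, and the remainder for a focused second round and validation. Test the best five in triplicate under real fermentation conditions, after retransformation and again after several passages. Among equal producers, choose the fastest grower, which is likelier to stay stable.

Separate promoters are better if coupling within the operon limits the range, while a lower-copy plasmid helps if colour is lost on passage. If the intermediate persists even with strong downstream expression, check that enzyme's solubility and cofactor supply, then spend the synthetic fragments on homologues.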